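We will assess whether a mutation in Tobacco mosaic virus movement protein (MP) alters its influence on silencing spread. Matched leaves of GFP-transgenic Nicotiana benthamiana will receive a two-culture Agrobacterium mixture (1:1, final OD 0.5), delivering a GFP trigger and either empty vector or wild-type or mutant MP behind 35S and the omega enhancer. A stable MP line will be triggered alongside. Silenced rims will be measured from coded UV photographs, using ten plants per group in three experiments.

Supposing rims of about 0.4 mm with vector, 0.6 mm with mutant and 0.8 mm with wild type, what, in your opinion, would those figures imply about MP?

Under UV, the rim appears where GFP has been lost and red chlorophyll fluorescence shows through. Its width reports how far effective silencing extends beyond the infiltrated patch. The 0.4 mm vector rim, roughly ten cells, fits ordinary short-range spread. If MP had no influence, all three groups should lie near that value, since bacterial load and trigger dilution are matched.

Tissue damage or an uncertain patch boundary could mimic a wider rim. However, damage would be concentrated within the patch and tends to reduce chlorophyll fluorescence or add yellowish autofluorescence, rather than produce a clean red border. The 0.2 mm steps span several cells and are resolvable in close-up photographs, while boundary errors would have to track the construct in coded images. Neither is a likely explanation for a doubling.

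Expression from 35S with the omega enhancer could also give enough MP to cause an effect absent at lower levels. Yet MP is made abundantly during infection, and opening plasmodesmata is its normal activity, so a wider rim requires no unusual behaviour. Nonspecific burden would more readily weaken trigger expression than extend silencing. Dose may affect the size of the response, but is unlikely to create it. The stable line provides a check at a separate expression level, although no result for it is given here.

The figures would therefore imply that wild-type MP promotes local spread of silencing, approximately doubling the rim, and that the mutant retains a weaker effect, adding 0.2 mm against 0.4 mm. MP is not behaving as a suppressor of spread in this assay. Easier passage of the signal through plasmodesmata is the natural explanation, though width alone does not prove that mechanism. Half the added width also need not mean half the activity per molecule, and an MP immunoblot would show whether the mutation acts by lowering protein accumulation.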